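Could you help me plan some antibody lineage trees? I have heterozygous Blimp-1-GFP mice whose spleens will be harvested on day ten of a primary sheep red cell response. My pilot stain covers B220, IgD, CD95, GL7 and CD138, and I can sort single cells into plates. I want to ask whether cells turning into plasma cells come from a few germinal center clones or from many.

Your trees can only show the cells you collect, so settle the sort first. Differentiating cells appear to lose GL7 as Blimp-1 rises. A standard GL7-positive gate would omit later stages and could understate how many clones contribute.

Gate B220-positive, IgD-low, CD95-positive cells, then display GL7 against GFP. Set GFP positivity with wild-type germinal center cells, and split dim from bright near where CD138 appears. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells, plus GFP-negative germinal center cells for the rest of each tree. Index-sort directly for PCR.

Reject GL7-negative dim cells and B220-intermediate, CD138-positive conventional plasma cells. Both are mostly germline this early and could inflate your count with clones that never entered a germinal center. Don't reject on CD138 alone, since late germinal center cells carry it.

Support for discarding the dim fraction is limited, so sequence a few rejected cells, with follicular B cells as your error control. Then build the trees, remembering that mutation suggests germinal center origin without proving it.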